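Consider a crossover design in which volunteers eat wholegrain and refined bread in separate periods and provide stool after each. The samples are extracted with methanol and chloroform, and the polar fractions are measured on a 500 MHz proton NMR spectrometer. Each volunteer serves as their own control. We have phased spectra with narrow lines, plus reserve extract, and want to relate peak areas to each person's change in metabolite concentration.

Write the spectrum as y(i) = s(i) + b(i) + e(i), where s is sharp metabolite signal, e is noise, and b is broad background at 1–5 ppm, probably from macromolecules surviving extraction. Because the terms add, s can stay sharp however large b becomes.

Integrating a window of width L gives the true area plus L times the mean background. Weak peaks suffer most. Since b varies between stools, pairing does not cancel it, and normalization merely rescales it. Baselines that spread apart in an equally scaled overlay reveal the problem.

Ultrafiltration removes the source and is preferable. Where it cannot be done for everything, b can be estimated.

1. Obtain references from both periods. Rinse 3 kDa filters ten times, spin matched aliquots at 14,000 × g for 30 minutes at 4 °C, and measure them.
2. Between peaks, s approaches zero while b changes slowly, so a nearby minimum approximates b. For a search width W, take n = W/(Hz per point).
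3. Subtract that estimate, giving z(i) = y(i) − min[y(i−n), …, y(i+n)].
4. Minima pick out downward noise, leaving z slightly high. Remove this offset by subtracting the mean of the signal-free first sixteenth of z everywhere.
5. A search too narrow to reach valleys erodes peaks, while an overly wide one underestimates b. Try several widths around 175 Hz, a starting value for rat feces at 700 MHz. Choose the one that best reproduces the reference baselines and use it throughout. This choice matters most.
6. Discard the water region, which the operation widens, confirm that the spreading has gone, and reintegrate. Raw minus corrected area estimates the bias.

Accept a bread effect if it holds at adjacent widths and in the references. Subtraction cannot restore extraction losses, and the evidence is limited and largely visual, so test key concentrations by standard addition.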